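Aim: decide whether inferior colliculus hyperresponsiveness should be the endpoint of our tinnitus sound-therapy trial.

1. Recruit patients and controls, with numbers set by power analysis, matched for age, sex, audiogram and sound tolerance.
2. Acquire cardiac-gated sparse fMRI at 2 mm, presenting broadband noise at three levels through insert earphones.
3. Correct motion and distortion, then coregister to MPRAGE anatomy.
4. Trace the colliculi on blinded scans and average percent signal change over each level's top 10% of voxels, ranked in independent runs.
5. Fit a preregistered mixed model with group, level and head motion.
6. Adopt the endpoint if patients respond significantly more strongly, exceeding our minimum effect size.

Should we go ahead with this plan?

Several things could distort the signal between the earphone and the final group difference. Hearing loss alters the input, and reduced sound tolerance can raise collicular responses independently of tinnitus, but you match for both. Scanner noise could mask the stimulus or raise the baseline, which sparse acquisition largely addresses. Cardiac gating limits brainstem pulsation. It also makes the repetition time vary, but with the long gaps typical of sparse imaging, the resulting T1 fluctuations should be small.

That leaves the analysis. Independent runs remove circularity from the ranking, but would another reasonable analysis of these scans give the same answer? The top 10% of a colliculus is only about three voxels at this resolution, and the traced boundary decides which are eligible. Individual amplitudes could therefore depend heavily on the outline. Your plan assumes that this dependence is equal in both groups, which seems reasonable with blinded tracing but is never tested.

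Reasoning goes no further, and the rest has been observed experimentally. Changing between hand-drawn and template outlines can affect tinnitus patients more than controls, enough for an apparent elevation to disappear. The evidence is sparse and the cause unknown, so simply substituting a template is no solution. The risk is that you build a trial around a difference that depends on the outlining method, which a small p-value would not reveal.

I would collect the data as planned, but preregister both traced and atlas template masks, with the same participants, voxel rule and model, and compare each person's traced-minus-template amplitude between groups. Adopt the endpoint only if the elevation has a similar size with both masks; otherwise, report it as method-dependent.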